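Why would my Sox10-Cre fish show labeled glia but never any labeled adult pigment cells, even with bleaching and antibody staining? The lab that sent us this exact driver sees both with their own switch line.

I'd suspect your switch line, whose promoter may be silent in adult pigment cells. Even supposedly ubiquitous zebrafish reporters have gaps that depend on promoter and insertion site, so Cre could recombine without leaving any protein to stain.

Check for the default, unswitched color in pigment cells of Cre-negative adults, using bleaching and antibody staining. If it's absent, the reporter is the problem. The most direct test, and the likely fix, is to cross your driver to the other lab's switch line.

If the default color is present and persists with Cre, suspect poor recombination in the progenitors of adult pigment cells. Their reporter may switch more easily, but if it also fails, request fresh driver fish, since transgenes can become silenced over generations.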